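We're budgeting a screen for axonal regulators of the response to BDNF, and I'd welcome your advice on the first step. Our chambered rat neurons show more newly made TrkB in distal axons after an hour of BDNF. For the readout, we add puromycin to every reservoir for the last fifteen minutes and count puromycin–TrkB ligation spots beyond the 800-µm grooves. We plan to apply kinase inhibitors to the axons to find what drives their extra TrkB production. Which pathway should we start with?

Before choosing inhibitors, establish where the increase originates. Somatic labelling can yield axonal spots over such distances within your pulse, so you might end up screening delivery from cell bodies. The evidence is slim, so test TrkB directly.

With and without BDNF, pulse either axons alone or somata alone. Keep the pulsed side's volume lower, match timings, fix promptly and image both sides. Include translation-inhibited axons for background. Proceed if BDNF raises the axon-only signal above background and untreated levels while somata remain blank. If the axonal increase appears only after somatic labelling, investigate somatic synthesis and export first.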